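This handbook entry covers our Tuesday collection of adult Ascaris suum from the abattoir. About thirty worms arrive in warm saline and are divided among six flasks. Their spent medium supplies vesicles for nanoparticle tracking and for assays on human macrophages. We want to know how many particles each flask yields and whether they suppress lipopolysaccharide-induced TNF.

1. Wash worms in 37 °C, 0.9% saline containing ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Give four 15-minute and three one-hour washes, each in fresh solution. Ciprofloxacin targets mycoplasma, which can outlast the other drugs.
2. Culture in serum-free RPMI with all four drugs at half strength, renewed daily. Control must happen here because mycoplasma can pass 0.22 µm filters, join the vesicles and activate macrophages. Do not assume gentamicin is equivalent.
3. Check every harvest by mycoplasma PCR and plating, and pool only double negatives. Clear medium, routine agar and endotoxin assays cannot exclude mycoplasma.
4. Finish by day three, before worms deteriorate. Confirm similar activity across days before routinely pooling.
5. Isolate by size exclusion and report particles, since other objects co-elute.
6. Calculate endotoxin exposure as measured stock concentration times the fraction of well volume added. Include vesicle-only, vesicle-depleted and processed worm-free controls to reveal background effects.

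These doses rest on one laboratory's experience, so never skip step 3.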